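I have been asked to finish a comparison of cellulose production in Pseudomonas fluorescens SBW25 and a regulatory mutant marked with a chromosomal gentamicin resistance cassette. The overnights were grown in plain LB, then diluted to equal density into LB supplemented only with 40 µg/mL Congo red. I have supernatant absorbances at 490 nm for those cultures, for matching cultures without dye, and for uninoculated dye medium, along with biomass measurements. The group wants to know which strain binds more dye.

The usual move is to treat dye missing from the supernatant as bound. That can mislead when gentamicin is in the broth, since it can precipitate Congo red. Here, though, the mutant merely carries the resistance gene. Neither the overnights nor the assay tubes received the drug, so the ordinary reading holds.

I will calculate percent bound as 100 × [1 − (S − B)/C], taking S from each dyed culture, B from its undyed partner, and C from the uninoculated medium. Then I will normalize to biomass if growth differs and compare the strains.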